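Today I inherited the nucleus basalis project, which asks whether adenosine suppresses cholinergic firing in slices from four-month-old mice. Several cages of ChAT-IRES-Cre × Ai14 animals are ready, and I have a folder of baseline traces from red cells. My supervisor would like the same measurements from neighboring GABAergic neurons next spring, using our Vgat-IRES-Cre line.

I can probably keep these mice, as adult virus usually offers no gain in specificity over a ChAT cross. Since labs and animals differ, either label needs ChAT immunostaining. I will count double-positive cells over total red cells in nucleus basalis, looking for 95% or better.

Copying the breeding scheme next spring would be risky. Vgat crosses permanently report past Cre activity and can mark most cholinergic neighbors. Those adults will get roughly 30 nl of DIO-mCherry AAV four weeks before recording, with in situ hybridization to confirm Vgat.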